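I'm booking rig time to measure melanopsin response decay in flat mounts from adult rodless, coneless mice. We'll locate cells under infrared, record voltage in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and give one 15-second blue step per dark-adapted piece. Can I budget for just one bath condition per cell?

Adaptation from earlier exposures is the usual concern, but each piece sees only one step. You are also treating a drug block as complete, and an input that is only reduced can contaminate what remains. In normal mouse retina, this cocktail can let OFF signals through, probably via GluK1 receptors, producing hyperpolarization during light and bursts just when you'd be measuring decay. Experience differs among labs, and population spikes may hide it, so with normal retina you would check voltage before and after 1 μM ACET, which largely removes it.

That leak, however, requires photoreceptors that release glutamate onto OFF bipolar cells in darkness and release less in light. Your mice have neither rods nor cones, so there is no such signal to get through. Book one bath condition per cell, and fit the decays as planned.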